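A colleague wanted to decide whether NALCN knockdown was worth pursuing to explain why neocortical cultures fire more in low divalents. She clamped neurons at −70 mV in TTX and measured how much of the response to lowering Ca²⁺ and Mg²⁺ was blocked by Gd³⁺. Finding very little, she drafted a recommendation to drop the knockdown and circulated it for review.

Near rest, Gd³⁺ can block both inward NALCN current and an outward current recruited by low divalents, so a tiny net response cannot rule NALCN out. Before deciding, she should repeat her subtraction from −100 to −50 mV. The outward component appears minimal at −100 mV. If current divided by voltage levels off there, 0.7 times that current estimates the gain at −70 mV by driving force. Even this rough figure is no maximum, because it assumes ohmic behavior and expressed NALCN can lose conductance when hyperpolarized. The knockdown should remain an option.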